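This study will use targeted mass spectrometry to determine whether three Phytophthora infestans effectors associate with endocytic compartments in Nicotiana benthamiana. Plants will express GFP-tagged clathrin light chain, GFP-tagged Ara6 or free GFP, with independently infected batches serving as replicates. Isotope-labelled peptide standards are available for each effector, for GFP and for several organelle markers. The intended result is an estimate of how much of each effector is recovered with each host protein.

The primary sample will be the anti-GFP eluate from the 30,000 × g pellet. Using that spin merely to clear the extract risks losing most of the recoverable effector. The likely cause is that plant clathrin remains on early endosomes, which sediment more readily than small coated vesicles.

1. We will inoculate densely, because loaded vesicles are rare, and harvest equal leaf masses three to four days later.
2. We will homogenize without detergent and remove debris at low speed.
3. We will centrifuge at 30,000 × g and retain the pellet. Spinning the supernatant at 100,000 × g will provide the secondary sample.
4. Each pellet will be resuspended without detergent and captured separately on anti-GFP beads. After washing, we will elute, digest and add the standards.
5. For each effector, bait and pellet, we will calculate yield as eluted effector divided by tissue mass, and loading as eluted effector divided by captured bait. Free-GFP samples will indicate background.
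6. We will compare pellets within batches on both measures. Crude abundance will not guide selection, since effector in a pellet may belong to other vesicles, including the pathogen's. Nor will endosomal markers, which both captures recover.
7. We will require capture to remove endoplasmic reticulum, Golgi and chloroplast markers, as well as a secreted protein that stays outside host cells.
8. Each effector will also be expressed in the host cytoplasm without its signal peptide. Recovery with a known partner, but with neither bait, will argue against direct binding.
9. We will verify that fluorescent puncta stain with FM4-64 and disperse in Triton X-100 while bait protein remains.

The expected advantage of the slower pellet has narrow support and no established size. Any effector that favours the faster pellet in step 6 will be followed up there. Findings will be reported as association unless protease protection supports enclosure.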